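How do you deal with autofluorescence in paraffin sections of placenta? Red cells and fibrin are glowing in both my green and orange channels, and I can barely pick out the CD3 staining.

I'd move CD3 into the far-red with Alexa Fluor 647 and add an autofluorescence quencher. Red cells and fibrin are much dimmer there, so the channel change alone often rescues the staining.

1. Image an unstained section and a secondary-only section, both taken through retrieval. Glow in both is autofluorescence. Extra signal with the secondary calls for one cross-adsorbed against human IgG, which is abundant in placenta, and a 5 to 10% normal serum block.
2. Quench with Vector TrueVIEW for two to five minutes after staining, and use its supplied mountant. It targets red cells and structural proteins. A cheaper option is filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, although it can add far-red background.
3. Strengthen the CD3 signal. Try retrieval in Tris-EDTA at pH 9 for 20 minutes at 95 to 100°C, followed by a paraffin-validated antibody such as SP7 overnight at 4°C. Run tonsil alongside, since weak staining there points to retrieval or the antibody.
4. If you need green and orange for other markers, photobleach before staining. Immerse slides in 4.5% hydrogen peroxide with 20 mM sodium hydroxide in PBS under bright white LEDs for two 45-minute rounds. Use well-baked, charged slides because sections can lift.
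5. If CD3 is still faint, use tyramide amplification. Block peroxidase first with 3% hydrogen peroxide for ten minutes, or the red cells may get brighter still.

For the next run, compare far-red CD3 with and without quencher on adjacent sections at identical exposures. Leave green empty if you can, as a map of the background. Real T cells show a CD3 ring around a DAPI-positive nucleus, while red cells glow across channels and usually lack nuclei. Normal villi contain very few T cells, so judge success in the decidua.

If you only need CD3 counts and location, chromogenic staining with DAB avoids autofluorescence altogether.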